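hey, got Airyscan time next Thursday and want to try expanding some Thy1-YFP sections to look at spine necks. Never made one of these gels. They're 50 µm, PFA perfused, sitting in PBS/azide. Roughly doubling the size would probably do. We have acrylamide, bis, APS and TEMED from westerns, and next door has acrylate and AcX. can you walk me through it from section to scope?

A low-acrylate gel gives about 2× in water without digestion. Start Monday with spare sections, keep them dark, and wear gloves for acrylamide.

- Wash in PBS, take reference images and anchor for one hour in 0.033 mg/mL AcX in PBS.
- Make monomer: 2.7 M acrylamide, 0.2 M sodium acrylate and 0.02% bis in PBS. Western premix contains too much bis, so use separate stocks.
- On ice, add 0.002% 4-hydroxy-TEMPO (worth borrowing, as it delays setting), 0.2% TEMED and finally 0.2% fresh APS. Test a blank first, then shake sections in fresh mix for 30 minutes on ice.
- Flatten each on a slide between coverslip spacers, fill with mix, cover and incubate humidified for one hour at 37°C.
- Trim asymmetrically for orientation and give three one-hour washes in pure water. Avoid heat denaturation, which kills YFP.
- Check expansion, cracks and spine shapes against your references, since results with undigested tissue vary between labs. If dim, stain with anti-GFP overnight and re-expand.
- On Thursday, mount tissue side down on polylysine-coated glass, keep moist with water and use a water objective.

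Expect roughly 70 nm effective lateral resolution. If sections distort or the thinnest necks need more, switch to proExM by Tuesday. Anchor overnight in 0.1 mg/mL AcX. Gel for two hours using 8.6% acrylate, 2.5% acrylamide, 0.15% bis, 2 M NaCl and 0.01% 4-hydroxy-TEMPO in PBS, with the same initiators. Digest overnight at room temperature in 8 U/mL proteinase K in 50 mM Tris pH 8, 1 mM EDTA, 0.5% Triton and 1 M NaCl. PBS washes give about 2×, and water about 4×, though dimmer.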